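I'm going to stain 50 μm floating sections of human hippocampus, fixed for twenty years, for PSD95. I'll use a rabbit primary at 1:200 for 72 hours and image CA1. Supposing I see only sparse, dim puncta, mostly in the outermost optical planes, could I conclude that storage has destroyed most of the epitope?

You would be inferring absence from a reagent that first has to get inside, and an unreached target is as silent as a destroyed one. Likewise, a chemical aimed at a transporter's inner face can seem only partly effective because too little crosses the cell membrane.

Here, cross-linked tissue probably slows the antibody, or the supply runs down. So no, you could be writing off usable tissue and a good antibody.

Such labeling often recovers with replenishment, without retrieval or clearing. Give adjacent sections 18–24 hours of ultraviolet light to dim autofluorescence. Then compare one, two and three 72-hour rounds of fresh primary at 1:200, including no-primary controls. Two is the starting point at 50 μm; at 100 μm, use three, and apply secondary twice. If three fail, try another PSD95 antibody.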